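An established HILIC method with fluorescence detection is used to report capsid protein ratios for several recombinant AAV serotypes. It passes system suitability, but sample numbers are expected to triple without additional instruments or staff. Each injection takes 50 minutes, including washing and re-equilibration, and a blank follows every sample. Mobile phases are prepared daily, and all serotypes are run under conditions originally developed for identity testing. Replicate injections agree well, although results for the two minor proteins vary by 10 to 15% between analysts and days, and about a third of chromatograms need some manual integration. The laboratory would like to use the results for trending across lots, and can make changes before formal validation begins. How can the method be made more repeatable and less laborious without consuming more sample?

I would start with the separation and integration. Good replicates but frequent manual integration suggest that marginal resolution and baseline placement cause much of the variation.

1. Have two analysts reprocess the same 20 chromatograms, then apply fixed integration rules. If the spread shrinks, lock those rules. Any remaining day effect points to preparation or chromatography.

2. Check the column temperature, since identity methods often run hot. On amide columns with difluoroacetic acid, heat can make AAV2's VP1 and VP2 overlap, biasing their ratio even when replicates agree. Try 25, 45 and 60 °C for each serotype and choose by resolution, checking recovery and carryover. Then use a shallow gradient window for each serotype and trim the empty regions. Aim for 30 to 35 minutes, keeping about ten column volumes of re-equilibration.

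3. Standardise vials, protein load and time before injection. Inject about 1 µL of aqueous sample where concentration allows, since proteins can precipitate while standing in acetonitrile.

4. Measure carryover at the highest load. If it is below about 1% of each minor peak, run blanks only at the start, between serotypes and every eight to ten samples.

5. Prepare mobile phases by weight, cap them tightly and verify a one-week shelf life.

6. Chart a single-use reference aliquot in every sequence, aiming for about 5% RSD between days on the minor proteins.

A 30-minute cycle with one blank per ten samples triples capacity. If carryover prevents this, try short wash cycles in place of full blanks. Before validation, compare both methods across analysts and days using reference material, and fix one calculation for trending.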